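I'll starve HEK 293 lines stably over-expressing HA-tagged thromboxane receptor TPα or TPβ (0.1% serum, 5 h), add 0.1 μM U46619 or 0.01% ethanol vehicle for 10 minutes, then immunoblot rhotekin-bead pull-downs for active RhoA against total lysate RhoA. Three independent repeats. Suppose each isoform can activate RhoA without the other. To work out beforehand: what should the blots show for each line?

Rhotekin beads capture GTP-bound RhoA, so the pull-down band reports activation, while the lysate band reports how much RhoA was available. Starvation lowers basal activity, and ten minutes is too short to change RhoA abundance appreciably. TP receptors signal to RhoA through G12/13 and Gq, and 0.1 μM U46619 is enough to stimulate them well.

Could the host cells supply the response themselves? That would require substantial endogenous TP or another receptor responding at this dose. Native TP in HEK 293 cells is sparse compared with a stably over-expressed receptor, and U46619 is quite selective for TP at 0.1 μM. Any host contribution should therefore be small beside that of the introduced isoform, and it doesn't change the prediction.

Both the TPα and TPβ lines should show a faint pull-down band at about 21 kDa with vehicle and a clearly stronger one with U46619, while total RhoA stays unchanged. The active-to-total ratio should rise above each line's own vehicle control across the three repeats, although the fold increases need not match.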